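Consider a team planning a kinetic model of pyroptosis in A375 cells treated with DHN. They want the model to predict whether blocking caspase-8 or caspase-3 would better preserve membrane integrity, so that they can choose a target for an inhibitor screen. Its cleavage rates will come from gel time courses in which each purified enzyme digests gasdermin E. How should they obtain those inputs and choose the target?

A model inherits the conditions under which its rates were measured. DHN acidifies these cells, and caspase-8 processes gasdermin E markedly faster at pH 6.5 than in standard buffer. Neutral measurements alone would understate the direct route and could steer the screen toward caspase-3.

Both enzymes should therefore be assayed at pH 7.4, 7.0 and 6.5 in a MES/HEPES caspase buffer adjusted at 37 °C. Conventional starting amounts are 2 µM substrate and 100 nM enzyme, with enzyme-free blanks and sampling at 0, 30 and 120 minutes. Fast reactions need earlier samples. Inhibitor and D270A controls at pH 6.5 should show no fragment. Fractions cleaved are compared on one gel, and the model receives the rates matching the measured intracellular pH.

Enzyme activation needs a separate term. Improved cleavage likely contributes in cells, but acidity also promotes caspase-8 activation, which may be the larger influence.

In this particular system, pyroptosis depends on caspase-8 rather than caspase-3, and a sound model must reproduce that. The team should target caspase-8 and screen at pH 6.5, retaining a neutral reference.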